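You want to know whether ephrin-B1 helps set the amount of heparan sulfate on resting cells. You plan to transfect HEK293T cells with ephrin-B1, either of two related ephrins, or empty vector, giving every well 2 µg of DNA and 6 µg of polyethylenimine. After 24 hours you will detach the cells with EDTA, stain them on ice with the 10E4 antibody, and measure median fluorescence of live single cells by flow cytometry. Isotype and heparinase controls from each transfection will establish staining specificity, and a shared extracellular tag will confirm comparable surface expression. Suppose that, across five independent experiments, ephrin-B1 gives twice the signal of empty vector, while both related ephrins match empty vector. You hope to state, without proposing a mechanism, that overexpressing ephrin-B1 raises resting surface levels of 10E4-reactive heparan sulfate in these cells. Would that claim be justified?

Five independent experiments make me comfortable that the twofold difference is real. The isotype and heparinase controls tie the signal to heparan sulfate, EDTA spares the proteins carrying it, and gating on live single cells removes sticky corpses and doublets. Two related ephrins at comparable surface levels do nothing, so the general burden of making a membrane protein is an unlikely cause.

But are these cells resting? Six micrograms of polyethylenimine contains about 140 nanomoles of nitrogen, against 6 nanomoles of phosphate in the DNA. Complexing the DNA takes only around three nitrogens per phosphate, leaving most of the polymer free. Even allowing a million cells a million heparan sulfate chains each, with a hundred charges per chain, I get less than a nanomole of surface charge. Serum will take up some polymer, but there is plenty to engage those chains, and binding to them is a principal way this reagent enters cells. It could mask the antibody's sites or carry proteoglycans inside, and I can't assume recovery by 24 hours.

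Giving every well the same dose equalises that disturbance, but the constructs could still differ in how cells respond to it. Suppose untouched cells would read 100 and transfection lowers them to 40. If ephrin-B1 reduces the loss or speeds replacement, its cells might read 80. I would see a reproducible, heparinase-sensitive doubling specific to ephrin-B1, even if it had no effect whatever on resting cells. Every planned control has received the polymer, so none distinguishes this from a true rise. I don't know that such depletion persists here, but it is plausible enough to undermine the word "resting", whether or not a mechanism is proposed.

For now I would claim only that ephrin-B1 cells show twice the 10E4 staining of vector controls 24 hours after polyethylenimine transfection. I would reserve the resting claim until the increase appears in a stable inducible line, compared with and without induction long after any transfection reagent has gone.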